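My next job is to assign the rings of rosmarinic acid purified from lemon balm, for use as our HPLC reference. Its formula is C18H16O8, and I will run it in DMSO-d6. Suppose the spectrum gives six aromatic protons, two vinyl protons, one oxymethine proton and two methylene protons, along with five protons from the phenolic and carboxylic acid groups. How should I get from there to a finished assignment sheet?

Carbon-bound protons can go unseen when a polyphenolic acid is run in DMSO-d6. Salvianolic acid O loses an aromatic and an oxymethine signal this way, and regains them as broad singlets with a little D2O. Taken at face value, its first spectrum can suggest one ring substituent too many. Other acids might conceivably do the same, and the warning would be a C–H total below what the formula requires. In that event I would add a few microlitres of D2O to the tube, rerun it unchanged and count again, broad peaks and all.

So I start with the arithmetic. The formula has sixteen hydrogens. Four phenolic OH groups and one COOH take five, which leaves eleven on carbon. The signals give 6 + 2 + 1 + 2, which is also eleven. Every hydrogen has a place, and there is nothing for D2O to recover.

Next I pair up the couplings. The two vinyl doublets should share a trans coupling of about 16 Hz, and the oxymethine should couple to both methylene protons. COSY will confirm those partners.

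Then I sort the six aromatic protons into their two spin systems. For each ring I expect an ortho-coupled doublet near 8 Hz, a meta-coupled doublet near 2 Hz and a doublet of doublets with both splittings. Three protons on a ring mean three substituents, and with the hydrogen total balanced I can trust that reading.

After that, HSQC gives me the protonated carbons, and HMBC gives the others and tells the rings apart. One ring should correlate with the vinyl protons and the other with the methylene protons. A correlation from the oxymethine to the ester carbonyl ties the halves together.

I'll put the hydrogen balance at the top of the sheet and assign both rings as trisubstituted directly from the plain DMSO-d6 data.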